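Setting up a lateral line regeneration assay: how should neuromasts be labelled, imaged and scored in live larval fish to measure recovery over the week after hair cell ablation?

I'd use DASPEI and score the same ten neuromast positions in every fish. For zebrafish, ablate at 5 dpf with 200 to 400 µM neomycin for an hour, then rinse well. Sample at 2, 24, 48, 72 and 168 hours, using 10 to 15 fresh larvae and matched untreated siblings each time to avoid restaining effects. Feed throughout.

Stain in fresh 0.005% DASPEI for 15 minutes in darkness, rinse twice, anaesthetise in 0.016% buffered MS-222 and image promptly with a long-pass GFP filter at fixed settings.

Score blind as 0 (absent), 1 (reduced) or 2 (normal), and express each fish's total relative to controls. Expect substantial recovery by 72 hours.

For actual cell counts or following individuals, use confocal imaging of a pou4f3:GFP line. Fixed anti-parvalbumin staining also gives counts.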